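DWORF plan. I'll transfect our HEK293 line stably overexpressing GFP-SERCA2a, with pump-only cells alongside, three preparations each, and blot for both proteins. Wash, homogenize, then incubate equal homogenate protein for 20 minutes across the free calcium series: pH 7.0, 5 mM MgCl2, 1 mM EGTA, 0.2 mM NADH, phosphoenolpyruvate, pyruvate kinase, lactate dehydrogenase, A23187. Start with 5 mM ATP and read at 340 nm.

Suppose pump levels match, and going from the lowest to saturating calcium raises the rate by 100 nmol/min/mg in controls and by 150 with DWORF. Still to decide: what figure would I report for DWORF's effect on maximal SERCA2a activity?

I would report a 50% increase in maximal calcium-dependent SERCA2a ATPase activity, or 1.5-fold, from 100 to 150 nmol/min/mg of homogenate protein.

The coupled assay oxidizes one NADH for each ATP hydrolysed, so the slope at 340 nm tracks ATP turnover. Subtracting the rate at the lowest calcium leaves the calcium-activated component, and saturating calcium gives its maximum. A23187 prevents calcium from building up inside vesicles and slowing the pump. The effect is therefore (150 − 100)/100, and because the blots show matching pump levels, it reflects more activity per pump on average.

These are crude homogenates, so could other nucleotidases or NADH oxidases supply most of that signal? They may contribute a good deal to the raw slope, but anything that runs independently of calcium drops out in the subtraction. Ectonucleotidases that accept either calcium or magnesium already have 5 mM magnesium, so micromolar free calcium should add little. Enzymes that do respond in this range, such as the plasma membrane calcium pump, are sparse in HEK293 cells compared with overexpressed SERCA2a, and these cells have little calcium-activated NADH oxidase activity. Both samples also come from the same line and share that background. Even if it supplied 10 of the 100 units, as a rough allowance, the corrected comparison would be 140 against 90, a 56% increase. That is a small shift and leaves the conclusion intact.

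For the write-up, I will fit each preparation's calcium curve, take the plateau minus the baseline, and give the mean and spread of the three preparations per group. Any shift in half-activating calcium will be listed separately, since it describes apparent affinity.

The results sentence will read: "DWORF transfection increased maximal calcium-dependent ATPase activity by about 50%, from 100 to 150 nmol/min/mg, at matched SERCA2a expression."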